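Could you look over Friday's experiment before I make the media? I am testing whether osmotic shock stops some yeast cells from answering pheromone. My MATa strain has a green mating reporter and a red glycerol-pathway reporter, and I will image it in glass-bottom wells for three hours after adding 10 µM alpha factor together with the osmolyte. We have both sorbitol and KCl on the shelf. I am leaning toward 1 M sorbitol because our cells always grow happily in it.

Choose 0.75 M KCl, and measure survival with the pheromone present. Growth in sorbitol alone is misleading, because adding your alpha factor can leave roughly a third dead within two hours, several times more than with KCl. Those cells can look red and never turn green, exactly like the blocked responders you are seeking. Strains may differ, so stain parallel wells given neither, either or both treatments with 0.01% methylene blue at zero, two and three hours. Report blue cells over total cells, exclude dead cells without using either reporter, and check reporter-free cells for false red.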